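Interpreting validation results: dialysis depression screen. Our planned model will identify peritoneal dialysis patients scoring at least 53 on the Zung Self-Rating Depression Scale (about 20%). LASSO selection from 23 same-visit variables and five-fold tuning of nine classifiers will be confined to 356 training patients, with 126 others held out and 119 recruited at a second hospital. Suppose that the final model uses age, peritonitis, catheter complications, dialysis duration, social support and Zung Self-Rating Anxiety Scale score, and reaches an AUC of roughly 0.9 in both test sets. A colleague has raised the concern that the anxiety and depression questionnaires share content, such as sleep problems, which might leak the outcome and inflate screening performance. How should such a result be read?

Let's start with what leakage would require: information entering the model that we wouldn't have when using it. The anxiety score comes from a separate questionnaire, available at the same visit, and we are identifying current status. Selection and tuning stayed within the training set. Shared content therefore contributes to a correlation that will still be there in practice. Only a few of the twenty items overlap closely, and anxiety and depression also commonly occur together.

We should next ask whether the scales behave the same way in dialysis. They were developed for psychiatric assessment, where fatigue, poor sleep and bodily complaints can reasonably be read as signs of distress. Kidney failure causes these directly, so physical illness can raise both scores. That could matter considerably if we claimed to diagnose depressive disorder, but our stated target is a depression score of at least 53, and it doesn't bias the AUC for that target.

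Finally, each test set has only about 25 positive patients, giving a rough uncertainty of ±0.08 on each AUC. Agreement across hospitals makes a lucky result unlikely.

We should read this as good, externally supported discrimination for the Zung threshold, with no leakage invalidating it. Comparing the model with anxiety alone, and refitting without anxiety, would show what each part adds. That matters for usefulness, since administering the anxiety scale takes about as long as administering the depression scale itself. Any claim about clinical depression would need validation against a diagnostic interview.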